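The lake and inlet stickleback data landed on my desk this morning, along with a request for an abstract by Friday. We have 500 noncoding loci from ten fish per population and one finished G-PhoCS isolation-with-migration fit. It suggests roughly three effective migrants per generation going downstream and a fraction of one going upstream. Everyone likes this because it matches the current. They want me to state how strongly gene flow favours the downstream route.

I should report high gene flow and leave the direction undecided in Friday's abstract. Three migrants per generation is past the point, around one, where G-PhoCS may answer differently each time it is started. The fish are probably so close to panmixia that their genealogies barely distinguish upstream from downstream movement. Another seed could favour upstream, however sensible the present answer seems.

Tonight I will launch three independently seeded chains. From each I will compute both Nm values, multiplying M by the receiving population's θ and dividing by four. Each chain gets its own table row, with no averaging over disagreements. I will also see whether FST is near zero.

Agreement alone will not earn the downstream claim. The cutoff is loosely established, so I need simulated sequences reflecting our sampling, population sizes and split time. I will try one-way and equal migration at Nm of 0.01, 0.1, 1, 2 and 10, fitting each several times with our settings. The claim can enter the paper if our chains agree, simulated directions are recovered, and equal migration produces no false winner.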